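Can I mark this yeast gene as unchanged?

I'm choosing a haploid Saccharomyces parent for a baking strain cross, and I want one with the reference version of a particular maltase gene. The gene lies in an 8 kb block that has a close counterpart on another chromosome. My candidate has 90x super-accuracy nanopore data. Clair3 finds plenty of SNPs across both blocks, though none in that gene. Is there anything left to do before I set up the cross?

**Best answer:** Most people would confirm ordinary depth and accept the empty call list, but both can mislead. Long, similar blocks crowded with variants can trade reads during alignment, leaving coverage intact and true alleles too diluted to call.

Hold the cross and look for mixed bases in both blocks, beyond what unique regions show. Then rebuild each block from reads reaching well into its own unique flanks, and see whether the gene cleanly matches the reference. Try Medaka with your basecaller's model too, though its advantage rests on slim bacterial evidence. Meanwhile, label the gene unresolved.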